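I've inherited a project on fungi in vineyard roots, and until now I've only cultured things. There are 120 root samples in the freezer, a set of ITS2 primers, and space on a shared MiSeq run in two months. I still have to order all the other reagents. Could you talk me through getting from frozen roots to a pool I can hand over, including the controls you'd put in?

I'd use two-step PCR. First confirm the facility's indexing scheme and whether your primers have Illumina overhangs. Order DNeasy PowerSoil Pro kits, proofreading polymerase, dual indexes, AMPure beads, Qubit reagents and a fungal mock community.

Wash the roots, grind them in liquid nitrogen and extract about 50 mg, randomising batches. Include a blank per batch, plus the mock and a water control per plate.

Pilot eight samples, ideally sequencing a few, because some primers amplify grapevine or miss mycorrhizal fungi. Sequence the mock too and check for chimeras (hybrids of two templates), which a high-fidelity enzyme won't necessarily prevent. Run 25–30 cycles, using the fewest that give enough product and annealing around 55°C depending on primers. If amplification fails, dilute tenfold or add BSA.

Check on a gel, clean with 0.8× beads, index for eight cycles and clean again. Pool equimolar amounts, adding blanks by volume. Hand over about 20 µL at 10 nM, requesting 2×300 reads.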